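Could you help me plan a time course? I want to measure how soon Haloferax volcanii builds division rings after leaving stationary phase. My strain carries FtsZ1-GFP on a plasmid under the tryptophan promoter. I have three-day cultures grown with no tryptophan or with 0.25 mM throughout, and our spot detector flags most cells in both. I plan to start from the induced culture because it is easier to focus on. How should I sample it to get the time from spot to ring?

A little polymerizing protein is probably enough to make a visible spot, so cultures with equally frequent foci can hold very different amounts. Promoter leak in stationary phase gives several small spots per cell, which clear within about 12 hours of regrowth. Even mild continuous induction typically gives one focus about ten times brighter, which can outlast 18 hours and is probably an aggregate. Starting from your induced culture, you could end up timing the fate of inclusion bodies.

1. Start from the tryptophan-free culture. Confirm that the strain has trpA on its plasmid or chromosome, because supplementing an auxotroph already induces the fusion.
2. Dilute into fresh medium without tryptophan. If you need more signal, induce parallel flasks at dilution, titrating between 0 and 0.25 mM.
3. Fix one set of acquisition settings that covers at least a tenfold intensity range without saturation. To show dim spots, add a labelled panel with its display maximum near one tenth of the induced maximum above background, then adjust it.
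4. Image at 0, 6, 12 and 18 hours. Add earlier samples for your timing question, since rings can replace the dim spots within about 6 hours. Use the uninduced samples at 12 to 18 hours as your low baseline, allowing for faint rings.
5. Score rings and foci separately, and record spot number, size and intensity. Plot each cell's mean pixel value minus background on a logarithmic axis beside plasmid-free cells.
6. Wherever single bright foci persist, reduce or shorten induction before using that condition for timing.

Then read the timing from the share of cells with rings at each sample. These expectations rest on limited evidence, and aggregation has not been confirmed biochemically, so regrow your existing induced culture alongside to see whether its foci linger.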